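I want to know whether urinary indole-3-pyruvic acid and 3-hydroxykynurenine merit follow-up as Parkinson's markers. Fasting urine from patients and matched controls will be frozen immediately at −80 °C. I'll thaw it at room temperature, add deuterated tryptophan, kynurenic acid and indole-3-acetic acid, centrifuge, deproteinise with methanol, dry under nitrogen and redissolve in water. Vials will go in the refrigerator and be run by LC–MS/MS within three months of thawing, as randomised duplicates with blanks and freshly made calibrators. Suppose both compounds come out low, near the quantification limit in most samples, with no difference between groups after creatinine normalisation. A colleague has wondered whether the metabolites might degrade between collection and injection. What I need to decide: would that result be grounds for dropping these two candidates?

Let's put the two timescales side by side. Storage at −80 °C and one brief thaw probably cost us relatively little, but then we leave the extracts in water at about 4 °C for up to 90 days. Indole-3-pyruvic acid oxidises readily, and 3-hydroxykynurenine is an aminophenol that autoxidises. Their half-lives here are plausibly hours to days, perhaps weeks for the latter. Even a two-week half-life leaves about 1% after three months.

Will oxygen run out first? We have roughly 300 micromolar dissolved, plus headspace, against a few micromolar of analyte or less, so we cannot count on that.

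Our three deuterated standards are more stable and won't track the loss, while fresh calibrators escape it. Randomisation spreads the damage evenly, but once both groups approach the quantification limit, a real difference disappears.

So we should not drop either candidate, because decay in the vials would likely produce this result whether or not they are markers. Let's take unthawed aliquots, process them cold and protected from light, and inject within hours, ideally with matching labelled standards. First, we should follow spiked urine through preparation and over 0, 4, 24 and 72 hours, testing acid and antioxidant stabilisation, to set an acceptable holding time.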